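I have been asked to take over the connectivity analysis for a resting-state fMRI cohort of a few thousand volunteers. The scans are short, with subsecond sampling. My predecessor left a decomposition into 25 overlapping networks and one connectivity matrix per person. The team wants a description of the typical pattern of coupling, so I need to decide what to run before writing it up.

These matrices arise by reducing each widespread network to a single trace and then relating the traces. If parts of a network fluctuate differently, that trace is a blend, which could produce false edges that change from person to person.

So I'll run stochastic PROFUMO at 100 and 150 modes, with 25 as my reference. It should preserve the big networks while giving their parts overlapping modes, leaving sparser matrices that agree much better between volunteers.

First I must count how many real modes remain, for the group and for individuals. The classic version can empty all but roughly 40, and I can't rely on newer software alone. I'll use everyone, skip subject-level SVD reduction and aim for an even smoothness of about 5 mm FWHM.

Then I'll take partial correlations with a Tikhonov parameter of 0.01, transform them with atanh and correlate upper triangles between people. Since the group prior might manufacture agreement, I'll repeat this with time courses regressed without it. Cross-validated prediction of a trait we aren't studying will settle the final size.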